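A yeast geneticist might assume that two strains growing without uracil both splice their uracil-making reporter gene well. Yet one may make far less product, because a little is enough for growth. Any outcome that needs only a small input is blind to large changes above that requirement.

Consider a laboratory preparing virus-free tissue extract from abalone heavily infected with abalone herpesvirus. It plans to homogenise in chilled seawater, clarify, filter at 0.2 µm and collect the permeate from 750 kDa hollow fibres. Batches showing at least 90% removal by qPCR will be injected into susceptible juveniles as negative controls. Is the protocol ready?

The acceptance rule specifies a proportion removed, whereas the response depends on the amount left. If little is needed, even a large reduction achieves nothing visible. Residual virus may be to death what scarce reporter product is to growth, so an approved batch could kill the controls and spoil the comparison.

With the related oyster virus OsHV-1, 750 kDa fibres can pass about 5%, although virion size predicts complete retention. Injected permeate can be about as lethal as the feed, probably because a twentieth of the dose still gives maximal mortality. For abalone this is a suspicion, to be settled by calibration. Pass about 10 ml through 750, 500 and 300 kDa in turn, restoring fractions to the starting volume. Quantify each by qPCR and compare survival against feed and seawater groups. Limited oyster evidence favours 500 kDa, but adopt a cutoff only when its permeate fails to infect abalone.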